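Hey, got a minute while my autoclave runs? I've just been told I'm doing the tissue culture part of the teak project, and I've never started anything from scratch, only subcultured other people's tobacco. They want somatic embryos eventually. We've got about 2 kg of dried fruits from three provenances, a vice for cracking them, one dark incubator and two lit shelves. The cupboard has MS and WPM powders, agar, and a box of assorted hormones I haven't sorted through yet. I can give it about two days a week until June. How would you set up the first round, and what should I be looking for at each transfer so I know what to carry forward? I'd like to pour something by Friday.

Make round one clean seedlings, then use them for a small induction screen. Embryos from mature teak seed are a long shot by June, so keep shoot cultures going too.

1. For Friday, pour half strength MS with 2% sucrose and 0.8% agar, pH 5.8, preferably in tubes. Check the box for 2,4-D, BA, NAA and thidiazuron.

2. Crack fruits slowly, aiming for 40 intact seeds per provenance. Many will be empty, so start tomorrow.

3. Give seeds 30 seconds in 70% ethanol, 10 to 15 minutes in 1% hypochlorite and three sterile rinses. Sow singly at 25 to 28°C, lighting them once they germinate.

4. At three to four weeks, cut cotyledons and hypocotyls from clean seedlings onto full MS with 3% sucrose. Try 0.5 or 2 mg/L 2,4-D, each with 0.5 mg/L BA, and separately 0.2 mg/L thidiazuron with 0.1 mg/L NAA. Incubate dark, tracking each seedling. Grow the tips on 1 mg/L BA in the light.

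5. Transfer every three weeks, sooner if the agar browns. First keep anything clean and growing, then favour cream, granular callus over watery or woolly growth.

6. At the second transfer, move half to hormone-free medium in dim light and watch for smooth globules that detach easily and form cotyledons.

If nothing organises, ask for green fruits, as immature embryos are usually more responsive.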